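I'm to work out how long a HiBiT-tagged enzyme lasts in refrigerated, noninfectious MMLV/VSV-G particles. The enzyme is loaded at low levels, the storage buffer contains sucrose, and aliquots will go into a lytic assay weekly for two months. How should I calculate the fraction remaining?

I want to follow one component, but every reading includes its container. If my zero excludes both, whatever the container contributes gets booked to the component. I remember this from malaria parasite reporters, where a DNA-binding protein used to carry candidate activating domains can switch on the gene unaided. Removing the whole fusion from DNA therefore flatters the domain.

My container is the particle. If its contribution stays steady while the enzyme disappears, I'll see a plateau and report a long-lived fraction that doesn't exist.

Untagged MMLV/VSV-G particles do produce lytic signal that neither buffer nor untransfected medium reveals. Its source is unproven, and I don't know how it ages. So I'll store three independent preparations with untagged enzyme beside the tagged ones, matched by p30 capsid content. Each week I'll read both with fresh standards, subtract the untagged signal, and express the calibrated remainder relative to day zero. Once that remainder no longer exceeds three standard deviations of the untagged preparations, I'll record the enzyme as undetected above particle background.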